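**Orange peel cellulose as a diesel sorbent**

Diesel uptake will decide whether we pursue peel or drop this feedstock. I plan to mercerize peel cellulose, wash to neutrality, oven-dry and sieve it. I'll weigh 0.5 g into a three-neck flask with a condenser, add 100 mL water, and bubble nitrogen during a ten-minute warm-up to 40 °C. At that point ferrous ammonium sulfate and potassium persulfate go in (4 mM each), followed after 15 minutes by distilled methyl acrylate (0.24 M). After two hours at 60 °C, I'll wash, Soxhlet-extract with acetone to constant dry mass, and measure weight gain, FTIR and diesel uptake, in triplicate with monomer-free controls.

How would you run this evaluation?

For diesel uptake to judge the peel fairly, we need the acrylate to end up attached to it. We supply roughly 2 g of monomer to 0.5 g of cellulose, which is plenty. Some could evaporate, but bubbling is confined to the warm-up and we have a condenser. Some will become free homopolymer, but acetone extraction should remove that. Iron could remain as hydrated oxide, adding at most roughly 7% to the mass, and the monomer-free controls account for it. That leaves the cellulose itself. What state is it in when the radicals appear? It has been opened up by alkali, but then dried in an oven. As water leaves, pore walls draw together and bond to one another, so much of the accessibility gained by mercerizing can be lost. Sieving sets the particle size without reopening those pores, and the only wetting before initiation is a ten-minute warm-up. That may wet the outside while leaving the interior, where most of the sites are, closed.

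Grafting competes with polymerization in the surrounding water. With few sites exposed, our ample monomer would mostly become homopolymer or stay unreacted, and we would wash it away. Nitrogen would do nothing to expose more cellulose. We would then see little weight gain, a weak ester band and poor diesel uptake, with no way to tell an unsuitable feedstock from an unswollen one. How quickly this fiber reswells is unknown, so a generous soak is sensible when rejection would be final.

I would stir the 0.5 g of fiber in the 100 mL of water for about a day before initiation, then continue as planned without drying it again. We should compare this with unsoaked fiber in triplicate, and let only well-grafted material decide the future of peel.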